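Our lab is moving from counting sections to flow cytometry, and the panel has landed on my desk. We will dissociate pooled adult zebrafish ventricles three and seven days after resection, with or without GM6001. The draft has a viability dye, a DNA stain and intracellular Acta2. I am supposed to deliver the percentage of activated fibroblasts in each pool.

Nothing in this panel tells me which events are fibroblasts. An Acta2 gate would miss their response, because after resection they upregulate postnb and fn1a/b with no detectable change in acta2. It would also collect the extra cells that appear with GM6001, which are negative for a col1a2 reporter. I would have no grounds to name that gate "myofibroblast-like".

I will request col1a2 reporter fish, check that the fluorescence survives fixation, and add uninjured controls. I also need a fli1a label. Endocardium transcribes col1a2, and endothelium makes up nearly half the uninjured ventricle, against a percent or two for epicardium and fibroblasts.

My activation readout will be the abundance of reporter-positive, fli1a-negative cells, plus postnb and fn1a/b expression in that population sorted from unfixed aliquots.

Separately, I will divide Acta2 and reporter double-positive events by all Acta2+ events. I expect very little overlap, but dissociation hides which cells came from vessels, so I will keep matching sections. Since the absent overlap rests on a single reporter, I will check tcf21 too.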